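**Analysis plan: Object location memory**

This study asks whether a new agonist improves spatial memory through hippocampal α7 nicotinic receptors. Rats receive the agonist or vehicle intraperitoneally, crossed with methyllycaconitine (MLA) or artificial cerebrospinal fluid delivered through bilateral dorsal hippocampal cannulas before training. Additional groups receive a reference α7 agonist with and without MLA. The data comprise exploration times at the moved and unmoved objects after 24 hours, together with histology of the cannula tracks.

An unchanged effect under MLA is hard to interpret after systemic dosing, when little enters the brain and most receptors may stay unblocked. Here MLA is infused into the hippocampus, so that concern does not apply. We will keep MLA and use the standard analysis.

1. A blinded scorer will exclude rats with misplaced cannulas.
2. The discrimination index will be (moved time − unmoved time)/total object exploration time.
3. We will fit a two-way ANOVA with agonist and infusion as factors. The primary estimate is their interaction, reported with its 95% confidence interval.
4. We will examine total exploration and the MLA-only group for general impairment.
5. Because reports of MLA blockade are mixed across laboratories, we will check that our infusion blocks the reference agonist.

If MLA removes the benefit without impairing performance by itself, we will conclude that hippocampal α7 contributes. If the reference is blocked but the interval excludes meaningful attenuation of the new agonist, we will count that as evidence against a requirement for α7 in the infused region.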